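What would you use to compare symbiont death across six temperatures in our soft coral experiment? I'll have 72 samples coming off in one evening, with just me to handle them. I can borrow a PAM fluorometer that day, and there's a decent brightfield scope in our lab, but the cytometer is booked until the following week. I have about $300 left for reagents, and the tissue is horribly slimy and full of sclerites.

I'd use the PAM that evening and fix all 72 for trypan blue later, because low Fv/Fm shows stress without proving death. Symbionts fixed alive can still exclude trypan, while already dead ones turn blue.

1. This isn't widely validated, so rehearse with live and heat-killed controls, fixed and stored like your samples. If they don't separate, stain three fresh homogenates per temperature with 0.05% Evans blue for 15 minutes.
2. Dark adapt staggered batches for 20 to 30 minutes, then read Fv/Fm with fixed settings and probe distance.
3. Blot, weigh and fix a piece of each in prelabelled tubes of 10% formalin in seawater. Refrigerate them in darkness.
4. Within days, rinse, homogenize and let sclerites settle for a few seconds. Stain with 0.16% trypan for five minutes and score 100 cells each by hemocytometer. Count symbionts per gram too, since digested or expelled cells go unscored.

This should fit your budget. The cytometer could speed up total counts, but only after washing and 40 µm filtering to prevent clogs.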